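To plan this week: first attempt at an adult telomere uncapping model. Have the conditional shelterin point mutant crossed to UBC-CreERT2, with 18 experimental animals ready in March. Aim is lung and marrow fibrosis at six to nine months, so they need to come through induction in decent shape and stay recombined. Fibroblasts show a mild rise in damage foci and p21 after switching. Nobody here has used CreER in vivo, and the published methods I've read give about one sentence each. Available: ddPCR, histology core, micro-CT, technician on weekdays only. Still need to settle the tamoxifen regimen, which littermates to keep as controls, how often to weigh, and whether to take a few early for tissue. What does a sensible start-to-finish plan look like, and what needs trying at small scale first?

I'll pilot induction on spare animals before committing the 18. Mild changes in fibroblasts don't predict gut or marrow tolerance, and tamoxifen and Cre add stress just as telomeres uncap.

This week I'll confirm licence cover and find four mutants and two Cre-only mice per regimen. I'll compare 75 mg/kg subcutaneously in corn oil on Mondays, Wednesdays and Fridays for five doses against 400 mg/kg chow for three weeks. I'll inject under the skin because IP tamoxifen in oil can injure the gut in mutants with primed p53 while controls stay well. That may not apply to this allele, but it's easily avoided. Half the pilot mice come down a week after induction and half at six weeks, for ddPCR and histology of lung, marrow and gut. I'll choose the gentlest regimen giving roughly 80% stable recombination. If both cause illness I'll lower the dose, with tissue-specific Cre as the fallback.

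Controls will be sex-matched Cre-only mice and Cre-negative littermates, all induced alongside the mutants at 8 to 12 weeks. I'll weigh daily until two weeks after induction, covering weekends myself, then weekly. At 10% loss I'll give mash and pause dosing, with humane endpoints agreed beforehand.

Of the 18, I'll take three at one month and keep 15, with matched controls. Monthly blood counts and ddPCR will show whether unrecombined cells are taking over. Micro-CT waits until six months, since radiation adds damage, and will decide whether I continue to nine. At the end I'll need inflation-fixed lung for Sirius red, marrow reticulin staining and repeat tissue ddPCR.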